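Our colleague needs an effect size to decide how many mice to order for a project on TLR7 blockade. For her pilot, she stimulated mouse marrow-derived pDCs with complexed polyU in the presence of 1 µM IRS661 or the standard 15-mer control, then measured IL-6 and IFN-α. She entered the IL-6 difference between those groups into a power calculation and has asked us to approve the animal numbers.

The calculation may call for too few mice. Limited evidence shows that this 15-mer can stimulate pDCs by itself and boost polyU-driven IL-6, inflating her effect size even when stimulated IFN-α seems unaffected. She should repeat the pilot with vehicle, IRS661 and an equimolar, fully phosphorothioated scramble of IRS661. Each needs medium-only, transfection-reagent-only and polyU wells, all assayed for both cytokines. The scramble passes if it induces nothing without agonist and neither raises nor lowers the polyU response relative to vehicle. She can then recalculate animal numbers from the new difference.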